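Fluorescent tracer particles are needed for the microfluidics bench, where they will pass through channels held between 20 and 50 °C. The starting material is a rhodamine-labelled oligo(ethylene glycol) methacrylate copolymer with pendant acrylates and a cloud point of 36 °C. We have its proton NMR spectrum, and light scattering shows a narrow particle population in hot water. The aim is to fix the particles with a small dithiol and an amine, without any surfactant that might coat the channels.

The step that matters most is to combine polymer, dithiol and amine in tetrahydrofuran (THF) before dripping them into hot water. Heating the same ingredients in water can produce convincing particles that dissolve in the first cool channel. The likely reason is that chains collapsing from water leave the reagents outside, while co-precipitation encloses them.

1. Determine the acrylate content by NMR. Use moles of dithiol = 0.5 × grams of polymer × moles of acrylate per gram, because each dithiol can join two acrylates.
2. Preheat three volumes of deionized water per volume of THF to 70 °C, so the chains collapse on arrival. Leave out the running buffer, since physiological salt can make particles severalfold larger.
3. Prepare about 0.5 mg/mL polymer in THF. Add 2,2′-(ethylenedioxy)diethanethiol from a roughly 1 mg/mL THF stock, then catalytic triethylamine. Include everything now, because you cannot rely on reagents entering later.
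4. Add this dropwise to the water straight away, stirring hard, to limit reaction before particles form. Keep the flask vented in a fume hood, as the water is above the boiling point of THF.
5. Maintain 70 °C for two hours for crosslinking. The THF needs about an hour to evaporate.
6. Record diameter and scattering intensity hot, at 20 °C and hot again. Usable tracers swell reversibly. A fall to near background intensity means they have dissolved, so recheck the acrylate content and adjust the dithiol and catalyst until they survive cooling.
7. Examine a sample by cryogenic electron microscopy if available, because an apparent single particle may be a cluster.

The procedure is based on one lightly acrylated copolymer with hydrophobic spacers, and the location of the reagents has not been measured. Treat the amounts as starting values and apply step 6 to every labelled batch.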